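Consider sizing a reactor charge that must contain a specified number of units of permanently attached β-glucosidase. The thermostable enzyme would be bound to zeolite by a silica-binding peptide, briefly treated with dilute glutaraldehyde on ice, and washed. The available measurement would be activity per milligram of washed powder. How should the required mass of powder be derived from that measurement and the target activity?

Washed powder reports A = C + P, where C is crosslinked activity and P is activity held by peptide alone. Buffer removes neither, whereas betaine removes P. After brief, cold 0.5% glutaraldehyde, C is about A/2, so dividing the target by A supplies half the attached units needed. Use 10% for 1.5 hours at 4 °C, making P undetectable. Verify with three five-minute, room-temperature extractions in 100 µL of 1 M betaine, pH 6, which should strip an uncrosslinked control. Assay the extracted powder for C, and weigh out target/C milligrams.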